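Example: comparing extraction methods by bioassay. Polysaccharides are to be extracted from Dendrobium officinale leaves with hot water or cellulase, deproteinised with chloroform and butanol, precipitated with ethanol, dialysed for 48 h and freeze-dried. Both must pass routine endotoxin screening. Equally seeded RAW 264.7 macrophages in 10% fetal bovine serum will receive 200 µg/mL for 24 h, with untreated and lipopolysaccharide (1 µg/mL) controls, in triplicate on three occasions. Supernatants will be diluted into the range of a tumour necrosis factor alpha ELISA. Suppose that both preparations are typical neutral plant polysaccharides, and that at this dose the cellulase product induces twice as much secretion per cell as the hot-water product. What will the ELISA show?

The ELISA measures the tumour necrosis factor alpha accumulated in the medium, which depends on both secretion per cell and the number of secreting cells. If one preparation killed many macrophages, the reading would misrepresent its activity. To erase a twofold difference, the cellulase product would have to leave only about half as many working cells as the other.

That is implausible here. Neutral plant polysaccharides do not disrupt membranes as cationic polymers can, and macrophages generally tolerate 200 µg/mL well for 24 h in serum. Precipitation, dialysis and freeze-drying remove the chloroform and butanol. The wells start with equal cell numbers and should remain comparable, while dilution keeps the readings within the assay's range.

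Untreated cells should give a low background, and lipopolysaccharide should give a strong response. After correction for dilution, **the cellulase product will show about twice the induced tumour necrosis factor alpha concentration of the hot-water product**, measured above the untreated background.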